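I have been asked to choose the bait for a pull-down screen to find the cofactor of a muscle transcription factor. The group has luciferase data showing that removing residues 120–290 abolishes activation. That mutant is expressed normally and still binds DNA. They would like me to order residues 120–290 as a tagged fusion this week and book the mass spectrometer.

My bait has to contain the activating element, and so far I know only that one mutant is inactive. Removing so much could have disabled an intact neighbor or mislocalized the protein. Expression and DNA binding exclude neither, and the wrong bait would still yield plausible hits.

Using one isoform, I'll truncate from both ends to find the smallest active fragment, keeping each piece tagged and tethered to DNA. I'll include pieces lacking 120–290. I'll also cover that interval and both flanks with gapless 20-residue deletions, subdividing inactive ones. Within each replicated experiment, retained activity is (mutant − empty vector)/(wild type − empty vector).

An internal hit would support the proposed bait. If only a flanking deletion kills activation and that flank works alone, I'll switch to the flank. No hits would suggest redundancy, spacing or folding.

Every hit then needs same-length scrambled or unrelated replacements. If activation survives, that segment is probably a spacer and would make poor bait. I'll order once a segment whose sequence matters falls within the smallest active fragment.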